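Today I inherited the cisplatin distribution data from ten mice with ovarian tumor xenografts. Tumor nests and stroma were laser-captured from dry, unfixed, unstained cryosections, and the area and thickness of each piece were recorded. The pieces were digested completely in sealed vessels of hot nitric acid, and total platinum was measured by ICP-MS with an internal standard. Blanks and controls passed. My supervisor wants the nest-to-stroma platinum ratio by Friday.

The first thing to settle is whether any analyte could disappear or stay behind between sectioning and measurement. With a lipophilic or unstable drug measured by solvent extraction and LC-MS/MS, it could. The molecule might break down on the slide or remain bound, to a different degree in each tissue, while the standards looked perfect. I would then want homogenates from the same mice before ranking regions.

Here, though, the analyte is an element and the whole sample was dissolved. Platinum remains platinum whatever happens to cisplatin at room temperature, and it does not evaporate from a slide. Complete digestion frees whatever was bound to protein or DNA, and the sections met no baths that could wash it out. I have no reason to add tissue recovery factors.

I will divide platinum by sampled volume, form the nest-to-stroma ratio within each mouse, and report the geometric mean with a 95% confidence interval. I will label the result as total platinum and send it on.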